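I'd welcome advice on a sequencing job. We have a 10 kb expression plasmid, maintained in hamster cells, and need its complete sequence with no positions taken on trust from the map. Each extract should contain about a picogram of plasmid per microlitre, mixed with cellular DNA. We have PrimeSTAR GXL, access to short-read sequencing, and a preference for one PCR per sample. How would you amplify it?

Your hardest requirement is reading every position, because amplification needs somewhere to start. Wherever a synthetic primer becomes part of a product, that stretch reports the oligo you ordered, whatever the sample contained. The obvious design for a circle, two primers back to back, would overwrite about 50 bases. Any variants there would vanish, and the plasmid would look more faithful to its map than it is.

Point the primers towards each other instead. You might expect nothing but a tiny amplicon, yet on 8-11 kb circles GXL also makes the full circle plus that amplicon, nearly as efficiently as with outward primers. Why it manages this is unknown. The long product crosses both binding sites internally, so by its geometry it should preserve their true sequence.

Choose non-overlapping sites in unique sequence, with 5′ ends about 130 bp apart. Per 10 µL of GXL buffer mix, use 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and at most a few nanograms of DNA. After 30 seconds at 98°C, run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for two minutes. Purify the upper band from 0.7% agarose, sequence it, assemble de novo and merge the duplicated ends. Trim the terminal oligos, and call each primer site only from reads extending past that primer's 5′ end.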